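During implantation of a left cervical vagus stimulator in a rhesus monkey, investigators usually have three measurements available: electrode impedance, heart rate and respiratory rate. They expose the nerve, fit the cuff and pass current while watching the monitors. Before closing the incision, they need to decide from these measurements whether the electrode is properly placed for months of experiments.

Consider how each measurement arises. Impedance comes from the lead and the tissue touching it. A value around 2.4 ± 1 kΩ at 1 kHz supports a sound circuit but cannot identify the enclosed nerves.

Heart rate reflects competing vagal slowing and sympathetic acceleration. The vagal effect here is only a few percent, so sympathetic recruitment can outweigh it. Such recruitment is a real risk because the rhesus sympathetic trunk commonly lies against the vagus, sometimes within one covering. The usual practice of preserving that covering then puts both nerves under the contacts.

No monitor can undo this, so the first requirement is anatomical:

1. Mobilize about 3 cm of vagus and track the trunk over that entire length under magnification, since they may join partway. Treat a missing trunk as possibly fused.
2. Dissect it clear, gently opening shared adventitia or epineurium where necessary and preserving the fascicles.
3. Fit the contacts followed by the anchor, verifying that no coil holds the trunk.

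Respiratory rate responds strongly, often dropping by about half, but only begins falling after some 15 seconds. The test must therefore leave breathing free to change and last long enough:

4. Allow spontaneous breathing under propofol. Apply 30 Hz biphasic pulses, 100 µs per phase, for 30 seconds, between rests of at least 30 seconds.
5. Work upward from 0.2 mA, computing 100 × (rate − baseline) / baseline. Accept a repeatable result below −20%, usually reached near 1 mA, without pursuing bradycardia.
6. If tachycardia appears, search for captured sympathetic tissue, reposition and repeat.

Support for the cardiac sign is sparse, so check it against what you see in the wound. Sympathetic fibers within the vagus remain possible, and these responses may differ on the right side or with other anesthetics.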